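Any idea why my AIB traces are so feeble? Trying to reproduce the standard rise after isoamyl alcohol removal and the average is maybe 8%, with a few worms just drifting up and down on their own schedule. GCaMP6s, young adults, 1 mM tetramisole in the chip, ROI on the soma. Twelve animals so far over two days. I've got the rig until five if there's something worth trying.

My best bet is the soma ROI. AIB responses are often much clearer in the neurite, so redraw the ROI on the process in the nerve ring in your existing movies. Subtract nearby background, use the few seconds before odor removal as baseline, and plot each animal separately. Try that on three or four movies before using more rig time.

The drifting is probably real activity. AIB follows the reversal network along with AVA and RIM, even in paralyzed worms, so it responds on only some trials and has little room to rise if it's already high. Averaging those trials together flattens the peak. Sort them by activity before removal, and report the fraction responding and their amplitude alongside the overall mean.

The other candidate is weak stimulation. This afternoon, check switching with dye and make fresh isoamyl alcohol at 1:10,000. Let each worm settle for five minutes, focus on the process, and give five or six one minute pulses with a minute of buffer between them. Keep the blue light low and start it well before the first pulse, since light itself can provoke responses. Your 1 mM tetramisole is a usual dose, so I'd leave it alone.

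Move some worms to an unseeded plate now, and keep time off food consistent, starting at around 20 to 30 minutes. AWC drives this AIB rise, and in worms straight off food it may show no response after a brief pulse. That varies between labs, so check against a few fed animals, and try an hour if both groups are weak.

If you have an AWC reporter handy, run two of those animals first, also held off food. A weak AWC response even after longer off food points to delivery or a nose that isn't reaching the stream. If AWC is strong, spend the remaining time on six or so AIB animals, and try a five minute exposure before removal if the short pulses give little. Include a buffer to buffer run to see how often AIB rises by chance.

If spontaneous activity still swamps the response, the longer term fallback is silencing RIM, for example with a histamine-gated chloride channel. That makes AIB's odor responses more reliable, though you would be studying an altered circuit.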